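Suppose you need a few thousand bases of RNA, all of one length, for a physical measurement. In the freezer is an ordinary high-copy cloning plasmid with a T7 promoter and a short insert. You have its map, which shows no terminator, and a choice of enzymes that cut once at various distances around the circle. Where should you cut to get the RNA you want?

Most of you would count out the desired length and cut there. But look at what the polymerase must cross. A pUC-type replication origin can stop about half of the T7 polymerases that enter it, leaving you with two RNAs. Digesting longer or copying that region by PCR should change nothing, because the sequence is responsible.

So trace the map downstream from the start of transcription until you first touch the origin. That distance is your length budget. If your RNA fits, cut before the origin. If it doesn't, make up the difference with more insert, or amplify some origin-free DNA with the promoter on your forward primer. Either way, keep exactly one T7 promoter.

We don't know precisely which bases cause the stop, and other origins, other polymerases or the reverse direction need their own tests. New DNA can hide stops too, so always transcribe a little, treat it with DNase, and inspect it on a denaturing gel. Above all, when you need extra length, get it from DNA that keeps the origin outside your transcript.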